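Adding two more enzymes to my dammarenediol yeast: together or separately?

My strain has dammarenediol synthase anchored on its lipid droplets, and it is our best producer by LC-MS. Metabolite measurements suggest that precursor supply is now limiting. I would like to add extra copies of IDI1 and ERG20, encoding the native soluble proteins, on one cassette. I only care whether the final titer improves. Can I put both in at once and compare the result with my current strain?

Best answer: Yes, put both in. The time to be cautious is when the new enzymes also carry droplet anchors. Such proteins seem to compete for a limited surface, so stacking them can undo much of the benefit of one well-chosen fusion. You would then try them individually, beginning with whichever has the most hydrophobic substrate.

Your Idi1 and Erg20 are the native soluble forms. The synthase remains the only protein you are sending to the droplets, so the cassette introduces no rival for its place.

Integrate the cassette, verify it by PCR and pick several independent transformants. Grow them beside your current producer carrying an empty cassette at the same site. Harvest at the same time, extract with an internal standard, and record both titer and biomass. Keep the new strain if the improvement exceeds replicate variation and growth is acceptable.

If a later design anchors those enzymes too, check it against the version with only the synthase anchored. Some labs lose yield by co-anchoring and others do not.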